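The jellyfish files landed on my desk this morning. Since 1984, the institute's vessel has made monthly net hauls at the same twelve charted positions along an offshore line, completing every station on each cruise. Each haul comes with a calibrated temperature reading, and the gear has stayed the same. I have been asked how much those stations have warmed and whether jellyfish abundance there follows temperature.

Decades of shipboard sampling make me ask whether the sampling positions moved. With merchant routes, a gradual shift toward colder water can hide or reverse warming, even with month and latitude in the model. For such a record, I would fit the same model to sampled cells and to the whole regional grid.

Here, though, all twelve positions appear on every cruise. The geography of the first year is that of the last, so differences between stations cannot leak into the year slope. My question also concerns the stations themselves. The ordinary analysis will do.

I will fit temperature = station effect + month effect + b × year + error, and report ten times b as warming per decade. The interval must allow for correlation within cruises and between successive months.

Then I will model jellyfish counts using station, month, year and temperature, with log filtered volume as an offset. After checking the residuals, I can report the warming along our line and its association with abundance.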